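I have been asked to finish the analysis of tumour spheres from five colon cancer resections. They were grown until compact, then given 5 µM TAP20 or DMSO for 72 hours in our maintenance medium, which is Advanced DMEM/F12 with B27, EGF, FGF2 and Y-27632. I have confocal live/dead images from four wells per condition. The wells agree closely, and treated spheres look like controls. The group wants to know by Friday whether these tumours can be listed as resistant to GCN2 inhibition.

A death readout reflects everything in the well, and ours contains a supplement added to prevent death. The ROCK inhibitor Y-27632 can essentially abolish the core killing that GCN2 inhibition otherwise causes within three days. Every replicate shared it, so their agreement cannot reassure me. The evidence is thin and labs' results are mixed, which means I must check our own cultures.

Starving them would leave that confounder in place. Compact spheres also develop their own nutrient gradients, so rich medium should do.

1. I will form spheres for about three days, then wash out Y-27632. No washout time is established, so I will record mine.
2. Each patient gets vehicle and drug, both with and without Y-27632. Withdrawal alone must be tolerated, with size and compaction comparable.
3. At 72 hours I will stain live and dead cells, scoring core and rim separately. Corrected dead-cell fluorescence is integrated density − (object area × mean background). Death above the matching vehicle only after withdrawal indicates masking.
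4. Killing appears to need functional TP53, so I will establish each tumour's status and include a responsive wild-type spheroid control. Mutants may stay negative.
5. I will confirm core apoptosis with cleaved caspase-3.
6. For remaining negatives, I will verify that TAP20 blocks starvation-induced ATF4. Glutamine restriction is only exploratory, since labs disagree on whether GCN2 inhibition then kills or protects. If I try it, I need a starved vehicle arm, attention to both outcomes, and knockdown before attributing killing to GCN2.
7. I will measure growth separately and check it by knockdown, because compounds differ and GCN2 can support proliferation independently of ATF4.

Friday's summary will read, “No killing detected in the presence of Y-27632; sensitivity undetermined.”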